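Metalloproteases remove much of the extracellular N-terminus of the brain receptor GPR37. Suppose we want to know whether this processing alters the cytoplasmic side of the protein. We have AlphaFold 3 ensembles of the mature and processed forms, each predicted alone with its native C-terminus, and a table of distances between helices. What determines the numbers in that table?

All coordinates in a model are generated together, so each distance depends on where the other residues go. The effector cavity accepts protein segments, and the disordered C-terminal tail offers one. When the predictor inserts it, the helices accommodate it, however low its confidence. The distance thus mixes any effect of processing with that of tail placement. Deleting atoms afterward changes no helix coordinates, so the correction must precede prediction. End both inputs just after helix 8, regenerate the ensembles, and read the remaining differences as hypotheses about processing.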